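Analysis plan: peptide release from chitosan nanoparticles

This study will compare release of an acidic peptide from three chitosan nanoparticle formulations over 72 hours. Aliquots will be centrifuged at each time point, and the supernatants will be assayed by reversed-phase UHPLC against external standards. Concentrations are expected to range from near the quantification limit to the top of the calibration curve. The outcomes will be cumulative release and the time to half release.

Blanks will follow the highest standard and all concentrated supernatants. One acidic peptide is reported to persist into the next C18 injection, chiefly when little or no protamine is present, even with a final acetonitrile level of 98%. We will therefore not treat a strong gradient as proof of a clean system. If our peptide behaves similarly, dilute samples could read high and distort the release curves.

Neither that behaviour nor any benefit from protamine has been established for our peptide and UHPLC. Before protamine enters the instrument, we will run a clean blank, the highest standard, water and 75 µg/mL protamine alone. When both blanks are clean, we will repeat this with a spiked standard.

The spike will qualify if it makes visible carry-over negligible or enlarges the standard's peak area, without cloudiness or overlapping peaks. In that event, all standards and separated supernatants will receive 75 µg/mL protamine, and recovery will be confirmed in one release sample. Otherwise, we will work unspiked, trying needle washes for any carry-over and continuing only after a clean blank.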